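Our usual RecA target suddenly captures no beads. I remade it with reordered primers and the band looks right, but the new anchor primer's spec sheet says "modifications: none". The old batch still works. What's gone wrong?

Your new primer was almost certainly made without its anchoring group. It amplifies normally and gives the right band, but the product can't attach and washes off the surface. The old batch working shows that your RecA, beads and chambers are fine.

1. Compare the old and new spec sheets, then reorder with the same 5′ modification and spacer, whether that was amine, biotin or digoxigenin. If your order included it, ask the supplier for a replacement.
2. Use the old target in the meantime, saving a little as a positive control. Any leftover old anchor primer will also make good target with the new partner primer.
3. Repeat the PCR with the modified primer. The unmodified product works as a template if you dilute it heavily. Remove leftover primer, which competes for surface sites, and for amine coupling avoid Tris in the final buffer.
4. Test the remade target beside the old batch before committing to a full experiment.

If you want confirmation while you wait, apply the old and current batches to separate chambers, wash, and add a DNA stain. Only the old one should give a strong signal. Should both stain equally, check the new primer sequences against the originals and have the amplicon sequenced.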